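Dear student,

Have you heard how a capture handle can spoil a search for drug targets? Chemists crosslink a small molecule to the RNAs it binds, then fish them out. Building the handle into the probe can bring down enough unrelated RNA to bury the real target, probably because the handle or its linker binds RNA weakly. The tool for retrieving an interaction can change which interactions occur. Now consider your plan.

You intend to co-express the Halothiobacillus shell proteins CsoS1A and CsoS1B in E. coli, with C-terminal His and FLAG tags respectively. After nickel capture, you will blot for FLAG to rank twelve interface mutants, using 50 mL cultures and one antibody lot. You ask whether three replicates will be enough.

Every measurement will inherit one untested placement of two handles. Additions near a contact surface can create or obstruct binding, and repetition reproduces that bias faithfully. Your tags are the chemists' handle, although I suspect lost signal here, where they suffer extra background. If the parent gives a faint band, mild and severe mutants will look alike.

My suspicion comes from Synechocystis, where same-end tags underreport CcmK3–CcmK4 association and C-terminally tagged CcmK4 seems to be proteolysed. That pair works best with N-terminal His on CcmK4 and C-terminal FLAG on CcmK3, but yours may differ. Before making mutants, co-express the four combinations of tag positions. Include His-tagged CsoS1A with FLAG-tagged CsoS1A as your benchmark for mixing. Choose the parent with plentiful, intact bait and the strongest partner band, then set the replicate number from that construct's variation between cultures.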